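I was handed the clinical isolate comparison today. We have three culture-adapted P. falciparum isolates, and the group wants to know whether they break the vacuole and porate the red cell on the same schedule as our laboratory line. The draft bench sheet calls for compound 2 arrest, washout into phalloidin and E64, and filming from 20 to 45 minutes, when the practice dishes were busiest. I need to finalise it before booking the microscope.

What bothers me is that both the times and the window would come from cells in E64. I can't assume that a step runs on schedule just because the drug allows it. Vacuole rupture and poration can take about twice as long in E64, with much more spread. Without it, most cells might be gone before minute 20, so I have to change the window along with the medium.

Would dosing all four lines equally rescue the comparison? It might not. If an isolate differs through a protease that E64 inhibits, I could erase the very difference I am looking for.

Here is what I'll do.

1. I'll hold mature schizonts in 1 µM compound 2 for 4–6 hours, staggering the starts so every line gets the same duration.
2. I'll wash into 37°C medium containing phalloidin and no E64, and call that time zero.
3. I'll begin every movie at 4 minutes and run the pilots to about 30. Those distributions will set the final window.
4. I'll score vacuole rupture when DIC contrast suddenly drops and the merozoites become distinct and mobile. Poration comes only seconds before bursting, so I need rapid frames. Failing that, bursting time is its upper bound.
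5. I'll log cells already ruptured in frame one as 4 minutes or earlier, because dropping them would make a quick isolate look slower. I'll also report the share that never ruptures.
6. I'll use separate E64 dishes to ask whether each isolate porates at all, and whether any difference needs cysteine protease activity.
7. I'll confirm any odd morphology in schizonts that have never seen a PKG inhibitor.

Not every lab finds the delay, and support for masking is slim. I can check both here by comparing the times, and each isolate's gap from the laboratory line, with and without E64 over independent experiments.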